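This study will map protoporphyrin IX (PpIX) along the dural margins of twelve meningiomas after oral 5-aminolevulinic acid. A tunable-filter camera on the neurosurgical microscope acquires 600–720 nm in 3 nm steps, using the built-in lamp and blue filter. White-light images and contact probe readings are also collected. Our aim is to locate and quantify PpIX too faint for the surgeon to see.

Each spectrum will be modeled as a·PpIX(λ) + photoproduct terms + b₀ + b₁(λ − 660)/60. Fluorophore amplitudes will be nonnegative, while **both baseline coefficients remain unrestricted**. Reflected lamp leakage can overwhelm autofluorescence and tilt the background upward, so the usual decreasing baseline would widen uncertainties and probably underestimate weak PpIX. Refitting spiked blanks will test that expectation.

Extra baseline terms will require systematic residuals in blank phantoms, normal dura or reflections.

Detection will follow each pixel's uncertainty, because blood shifts the detection limit. From s²(AᵀA)⁻¹, where s² is residual variance and A the design matrix, we will obtain a's 99.99% half-width h. Opacity will equal max(0, 1 − h/a), or zero for a = 0.

Quantification will divide fluorescence by Rx·Rm^p, the reflectances being calibrated at 465–485 and 625–645 nm respectively. Our phantoms will determine the exponent, limits and scale. Dura with under about 1% blood will be marked unreliable.

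Validation requires probe agreement and contrast-to-noise above three in blank-matched dilutions. Diagnostic accuracy will not be claimed.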